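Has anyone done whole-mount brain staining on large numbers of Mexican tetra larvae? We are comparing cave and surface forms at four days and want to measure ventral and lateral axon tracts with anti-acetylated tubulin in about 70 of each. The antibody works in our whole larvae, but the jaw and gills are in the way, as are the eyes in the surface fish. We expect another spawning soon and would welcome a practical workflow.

There is a zebrafish method worth testing before you fix that spawning. Larvae fixed in trichloroacetic acid (TCA) and briefly treated with collagenase fall to pieces when swirled, leaving whole brains. That could spare you the twelve or so hours needed to dissect 140 paraformaldehyde-fixed heads. The fixative is the key decision, as paraformaldehyde cross-links tissue and may prevent the same breakup.

The zebrafish evidence is only qualitative, and I know of none for tetras, so begin with a few larvae of each form.

1. Anesthetize them and immerse in 2% TCA in PBST for several hours at room temperature. PBST here means PBS with 1% Triton X-100.
2. Remove the fixative with several changes of PBST.
3. Add 1 mg/mL collagenase in PBS and rock at room temperature. Set up tubes for 10, 15 and 20 minutes, since the ideal conditions are unknown.
4. End digestion with several PBST washes, doing so early if the larvae start to separate.
5. Move them to a Petri dish of PBST, swirl lightly and retrieve the brains, with or without spinal cord.
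6. Block for an hour in PBST containing 5% normal goat serum and 2% bovine serum albumin, with no methanol or proteinase K step.
7. Stain overnight at 4°C with your primary at 1:1,000. Wash, and repeat overnight with secondary at 1:500.
8. Layer electrical tape on a slide, cut a well and mount in PBS. The coverslip should just roll the brain when you slide it.

Count intact brains per starting larva separately for cave and surface fish, and reduce the time if you get fragments. Look for unbroken fluorescent tracts and compare with a few hand-dissected brains, so that damage is not mistaken for an evolved difference. Stay with paraformaldehyde and forceps if the pilot fails, or if you need bright-field anatomy or an antigen that TCA preserves poorly.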